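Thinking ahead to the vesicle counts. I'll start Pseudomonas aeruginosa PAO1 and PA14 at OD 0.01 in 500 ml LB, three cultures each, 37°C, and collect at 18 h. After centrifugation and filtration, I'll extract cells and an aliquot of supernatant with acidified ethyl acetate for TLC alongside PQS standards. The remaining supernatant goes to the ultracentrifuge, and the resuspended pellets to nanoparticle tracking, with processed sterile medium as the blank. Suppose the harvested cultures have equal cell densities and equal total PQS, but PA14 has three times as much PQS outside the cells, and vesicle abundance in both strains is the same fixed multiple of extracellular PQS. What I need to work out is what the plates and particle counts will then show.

Equal cell densities mean that equal culture volumes can be compared directly. The supernatant aliquot is taken before ultracentrifugation, so its extract includes both free and vesicle-bound PQS.

Since the totals match, whatever extra PQS PA14 has outside must be missing from its cells. If PAO1 exports a fraction f, PA14 exports 3f, and their cells retain 1 − f and 1 − 3f. For illustration, 20% and 60% outside would leave 80% and 40% in the cells. The cell spots therefore need not differ threefold, and would look much alike if both strains exported very little. Spot intensities will follow these amounts within the linear range of the standards.

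Vesicle abundance is the same multiple of extracellular PQS in both strains, so the threefold ratio carries over to the pellets, given matched processing and resuspension volumes. LB contributes some particles of its own, which would pull the raw ratio towards one, but subtracting the processed medium blank accounts for that.

The plates should show a PQS spot about three times as intense for PA14 supernatant as for PAO1 supernatant, and a weaker spot for PA14 cells than for PAO1 cells. Cell and supernatant amounts, scaled to the same culture volume, should add up to the same total in each strain. Nanoparticle tracking should give about three times as many blank-corrected particles for PA14, whether expressed per millilitre of culture or per cell.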